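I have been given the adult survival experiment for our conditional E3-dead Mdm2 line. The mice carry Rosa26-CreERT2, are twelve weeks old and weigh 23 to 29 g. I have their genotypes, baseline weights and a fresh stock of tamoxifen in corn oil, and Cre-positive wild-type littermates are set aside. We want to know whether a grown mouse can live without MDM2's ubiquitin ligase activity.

With p53 accumulating, intraperitoneal tamoxifen in oil could badly injure the gut and make a survivable genotype look lethal. Healthy littermates would not warn me, because the damage needs both mutation and procedure. I will therefore inject subcutaneously, once our protocol covers it: 3 mg on day 1, then 2 mg on days 2–4. Recombination should be comparable, which I will check by allele-specific PCR alongside p53 staining. The evidence is thin, so I will start with a few mice, weighed daily. If they sicken, I will compare routes at matched dose and recombination before calling the ligase essential.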